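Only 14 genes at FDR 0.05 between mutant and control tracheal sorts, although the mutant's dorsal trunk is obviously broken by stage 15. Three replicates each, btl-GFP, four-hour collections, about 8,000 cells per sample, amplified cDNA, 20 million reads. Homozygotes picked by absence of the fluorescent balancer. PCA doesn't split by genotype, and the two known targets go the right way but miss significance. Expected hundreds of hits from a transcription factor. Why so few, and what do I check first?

My best bet is that heterozygotes are getting into your mutant collections. Balancer fluorescence can be faint at these stages, and mis-scored embryos would shrink every fold change, including your known targets. A GFP balancer would also put non-tracheal cells in your gate.

First, look at reads across the lesion in each mutant library. Substantial wild-type sequence, unless maternally supplied, points to contamination, and balancer reporter reads would support that. If coverage is poor, genotype about 30 embryos picked your usual way. The fix is a brighter, earlier balancer marker in another colour, with a second check before dissociation.

If the genotypes are clean, suspect staging or amplification noise. Cuticle genes driving the PCA suggest age differences, so use two-hour collections and match stages by gut morphology. Clustering by sort day calls for including day in the model, provided both genotypes were sorted each time. Few detected genes and unusually high duplication mean you need more input or fewer cycles, since deeper sequencing won't help.

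The effect could also be diluted, because the dorsal trunk is only part of the btl population, and a few targets could be enough to break it. Besides trachea and midline, btl reporters can label amnioserosa, lateral ectoderm and endoderm, which the sorter collects too. Constructs may differ, so image yours in whole embryos at high gain, and consider another enhancer or a second label if it is broad. In situs for your two known targets will show whether the change is local and needs a narrower marker or single-cell sequencing.

Next time, collect five or six paired replicates and check both targets by qPCR before sequencing.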